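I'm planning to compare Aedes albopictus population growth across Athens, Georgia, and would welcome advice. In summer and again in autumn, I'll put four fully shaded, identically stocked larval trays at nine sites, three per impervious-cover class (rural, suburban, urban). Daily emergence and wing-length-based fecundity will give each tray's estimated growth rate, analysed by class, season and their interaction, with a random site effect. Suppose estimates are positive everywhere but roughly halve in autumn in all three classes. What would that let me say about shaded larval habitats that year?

A positive per capita growth rate means that survival, development time and estimated fecundity together imply more than replacement under your stocking conditions. Halving that rate means that the population would still grow, but would take about twice as long to double.

Class and season are coarse labels, and sites within a class will differ somewhat in temperature. Could that hidden variation change your reading? It would matter if you wanted a temperature response curve, but your claim is a comparison of seasons. The same nine sites are used both times, so a consistently warm site contributes to both means, and full shade keeps differences among neighbouring trays small. The remaining variation enters the site and residual terms. It would not plausibly create a halving in all three classes, and with positive estimates everywhere, the averages are not concealing declining sites. Your categories suit the question.

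Report the seasonal effect and the interaction with their confidence intervals, which will show how closely the declines agree among classes. Cooler weather is a likely contributor, although what you have estimated is the effect of season as a whole.

You could say that, in Athens that year, shaded larval habitats stocked like yours could support Aedes albopictus population growth in rural, suburban and urban settings in both seasons, with estimated growth in autumn about half as fast as in summer across all three.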